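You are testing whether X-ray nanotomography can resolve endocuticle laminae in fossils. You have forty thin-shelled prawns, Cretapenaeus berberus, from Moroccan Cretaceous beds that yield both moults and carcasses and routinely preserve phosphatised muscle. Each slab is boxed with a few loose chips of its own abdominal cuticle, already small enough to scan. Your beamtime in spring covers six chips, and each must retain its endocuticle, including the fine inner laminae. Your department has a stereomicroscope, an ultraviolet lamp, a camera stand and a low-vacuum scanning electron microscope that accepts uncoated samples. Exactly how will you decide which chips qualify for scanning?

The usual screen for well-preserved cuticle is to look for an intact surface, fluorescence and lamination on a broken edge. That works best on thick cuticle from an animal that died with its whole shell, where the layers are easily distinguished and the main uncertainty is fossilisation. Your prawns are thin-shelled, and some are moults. The assumption so far is that a chip's origin affects whether its edge can be trusted. Does it? Resorption before shedding might remove inner layers, but a chip affected that way would fail inspection, as would one damaged by decay or splitting. Laminae that can be seen are present, whether the animal died in that cuticle or left it behind. Your experiment asks only whether X-rays can resolve them, so nothing depends on classifying the specimen.

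Thinness does affect how you look. Surface appearance and fluorescence cannot establish internal layering, and the finest laminae call for the electron microscope. Since exocuticle is also laminated, follow the section inward and identify the endocuticle beneath it, with wider laminae giving way to closely spaced ones. Your instrument accepts uncoated samples and the chips are already small enough, so each can be scanned just as it was inspected.

Image the chips' broken edges uncoated in the low-vacuum electron microscope. Accept those with clearly preserved endocuticle lamination, including the fine inner laminae, from moults and carcasses alike, and take the best six to the beamline.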